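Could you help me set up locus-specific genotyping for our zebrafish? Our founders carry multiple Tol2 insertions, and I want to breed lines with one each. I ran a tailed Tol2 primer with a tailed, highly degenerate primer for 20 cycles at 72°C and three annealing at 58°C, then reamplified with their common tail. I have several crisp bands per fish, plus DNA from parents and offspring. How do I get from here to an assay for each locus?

Your assays depend on those bands being real flanks, and they probably are. Rebuilding everything around nested PCR might seem prudent given the many sites a degenerate primer could bind. However, it appears to use each site rarely. Unrelated products need two of those rare events, while your linearly enriched flanks need one.

Above all, keep the 58°C stage to three cycles or fewer as you screen more fish. Repeat one sample with each primer separately and with both, then reamplify all three tubes. If the degenerate primer produces bands by itself, shorten that stage before considering nesting.

Once only the complete reaction gives bands, clone them, since identical tails prevent direct sequencing. Look for Tol2 sequence running beyond your primer into fish DNA. This matters because the approach rests on limited experience in maize.

For each locus, design two primers in unique sequence on either side of the insertion and combine them with an outward Tol2 primer, giving differently sized empty and occupied products. Check inheritance in your families. Some insertions may escape recovery, so measure copy number independently before declaring a line single-copy.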